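When membership of a class depends on a feature that some members lack, the survivors give a distorted picture. A spacecraft dust analyser recognises salty ice grains partly by a sodium line that one recording mode omits. Chloride-rich grains have other identifying peaks, but phosphate-rich grains probably go unrecognised and seem rarer than they are. The definition itself shapes the census.

Exercise

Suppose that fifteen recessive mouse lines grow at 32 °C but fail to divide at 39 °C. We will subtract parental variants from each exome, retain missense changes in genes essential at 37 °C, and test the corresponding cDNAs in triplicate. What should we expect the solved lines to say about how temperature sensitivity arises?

Solution

Candidates must show two features before being tested, so causes lacking either vanish. Heat-labile essential proteins stay visible, like the chloride grains, while genes needed only when hot disappear. The solved lines will seem to say that heat always acts by damaging an essential protein. How many exceptions remain unsolved cannot be predicted.

In fact, complete loss of a gene can leave cells dividing at 37 °C and failing at 39 °C, as with the formin DIAPH3. Retain nonsense, frameshift and canonical splice variants, and never demote a gene for being dispensable at 37 °C. Shorten each list by staining DNA, tubulin and actin after a day at each temperature, then testing genes of both kinds that serve the failing stage.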